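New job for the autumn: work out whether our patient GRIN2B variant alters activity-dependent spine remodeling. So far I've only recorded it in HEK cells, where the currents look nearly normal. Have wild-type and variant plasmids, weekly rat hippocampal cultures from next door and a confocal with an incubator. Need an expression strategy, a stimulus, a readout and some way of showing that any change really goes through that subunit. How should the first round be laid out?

I'd replace endogenous GluN2B, sparsely cotransfecting a validated shRNA, resistant wild-type or variant GRIN2B, and a fluorescent fill around DIV 12. Include scrambled and knockdown-only controls, since loss and wild-type rescue establish subunit dependence. Check surface expression.

At DIV 17 to 19, image a baseline, apply 20 µM NMDA for three minutes, and follow spine brightness for an hour alongside mock-treated coverslips. Analyze blind across three or more preparations.

Near-normal currents could hide altered flux-independent signaling, so compare 50 µM D-AP5 with 10 µM L-689,560, which blocks current but spares glutamate binding. A difference abolished only by AP5 points that way. To test GluN2B acutely, block its glutamate site with 2 µM conantokin-G, 40 minutes before imaging and throughout, since Ro 25-6981 spares binding and can leave shrinkage intact. Pilot these slice conditions on wild-type cultures first.

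If knockdown is toxic, try plain overexpression. If shrinkage is normal, test growth with glycine-induced chemical LTP.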